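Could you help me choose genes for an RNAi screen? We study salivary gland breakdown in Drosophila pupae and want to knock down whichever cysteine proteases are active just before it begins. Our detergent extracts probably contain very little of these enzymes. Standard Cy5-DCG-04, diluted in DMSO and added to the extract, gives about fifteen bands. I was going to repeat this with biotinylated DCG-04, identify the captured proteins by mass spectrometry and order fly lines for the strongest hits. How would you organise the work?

Hydrolyse your probe to the free acid and repeat the gel before choosing any genes. The standard reagent is an ethyl ester, which extracts may not cleave efficiently. With scarce proteases, most of your fifteen bands could be nonspecific, and the brightest could be hiding the enzymes you want. A screen built on them could waste months. Adding a competitor alone would flag the background but leave it in place.

1. Immediately before use, add 1 µl of 1 mM probe in DMSO to 8 µl water, followed by 1 µl of 100 mM NaOH. Keep this 100 µM solution dark at room temperature for one hour. Longer exposure risks the epoxide and dye.
2. Adjust the gland extract to pH 5.5 with 50 mM sodium acetate and include 2 mM DTT. Pretreat control portions with 10 µM E-64 for 30 minutes.
3. Use 0.5 µl of probe in each 50 µl reaction to reach 1 µM. The resulting 0.1 mM NaOH is easily buffered. Set up matching reactions with untreated ester, also with and without E-64.
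4. Allow one hour at room temperature away from light. Stop by heating in reducing SDS sample buffer, load equal protein on one gel and scan.
5. Look for competed bands that survive hydrolysis while the uncompeted ones fade. This check matters because the improvement has only qualitative support, from another organism, and individual proteases may favour different forms.
6. If competed bands are dim, use a time course to maximise their ratio to background. If they are lost with the acid, check by mass spectrometry that the probe has lost 28 Da.
7. Once the acid performs well, hydrolyse the biotinylated probe in the same way and do the pull-down alongside an E-64 control.

Order lines for the proteases whose capture E-64 blocks, however faint their bands. Then confirm each assignment by checking that knockdown weakens the corresponding band.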